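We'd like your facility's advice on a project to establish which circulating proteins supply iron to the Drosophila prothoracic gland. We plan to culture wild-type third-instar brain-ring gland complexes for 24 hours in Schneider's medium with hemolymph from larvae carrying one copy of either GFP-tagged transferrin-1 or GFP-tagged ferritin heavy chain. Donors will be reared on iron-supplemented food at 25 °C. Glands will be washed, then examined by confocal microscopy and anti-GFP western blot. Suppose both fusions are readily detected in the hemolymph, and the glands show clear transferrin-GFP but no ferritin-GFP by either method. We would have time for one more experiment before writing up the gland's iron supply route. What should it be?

Both fusions reach the hemolymph, so failed expression or secretion cannot explain the difference. The donors also make untagged heavy chain, however, and ferritin assembles from 24 subunits. Their hemolymph should therefore contain shells with varying amounts of GFP, possibly including some with none.

In the culture medium, those shells must cross the gland's basement membrane and bind a receptor. Several bulky GFPs could hinder either step, while untagged or lightly tagged shells enter unseen. Finding the fusion in circulation says nothing about its ability to be taken up.

Any ferritin that enters would probably go to lysosomes to release its iron. Acid quenching alone would not explain the blank western, but digestion could erase both signals. The two methods depend on the same tag, so their agreement is weak reassurance. A shell can also carry a thousand or more iron atoms, against one or two for transferrin, so undetectable ferritin uptake could still dominate supply.

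The transferrin signal worries me less. Wild-type glands cannot make GFP, confocal sections should distinguish internal signal from surface binding or adjoining brain, and band size should expose free GFP. Still, the protein could enter without leaving iron behind. Staining for native ferritin would not settle matters, because the gland can make its own, and removing transferrin would leave ferritin's contribution unmeasured.

I would use the last experiment to compare iron delivery by untagged ferritin and untagged transferrin-1, each loaded with iron-57 and added separately to the same cultures at roughly its hemolymph concentration. I would read isotope enrichment in sectioned prothoracic gland cells by imaging mass spectrometry, since the iron should remain after its carrier is digested. My one control would be glands given the protein-free filtrate of each labelled medium after a matching incubation, to reveal delivery by leaked iron. I cannot predict which carrier will supply more, but I am confident that the GFP result alone does not justify writing ferritin out of the route.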